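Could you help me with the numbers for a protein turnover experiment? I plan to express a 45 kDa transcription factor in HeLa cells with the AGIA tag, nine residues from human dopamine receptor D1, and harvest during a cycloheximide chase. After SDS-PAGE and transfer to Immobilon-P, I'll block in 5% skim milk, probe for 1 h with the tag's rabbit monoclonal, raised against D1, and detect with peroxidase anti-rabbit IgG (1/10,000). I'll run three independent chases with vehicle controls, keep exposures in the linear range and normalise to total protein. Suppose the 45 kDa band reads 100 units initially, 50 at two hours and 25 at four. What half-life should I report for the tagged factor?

With synthesis blocked, the band follows the loss of protein that was already present. Yours halves between zero and two hours and halves again between two and four, which is first-order decay with a rate constant of ln(2)/2 h, or about 0.35 per hour.

Because the antibody was raised against human D1 and HeLa cells are human, it is reasonable to ask whether endogenous receptor contributes to the band. D1 is roughly 50 kDa before glycosylation, so it could run nearby, but it would have to be abundant enough to rival an expressed construct. It is mainly a receptor of neurons and a few specialised tissues, and little or none is expected in HeLa.

Your numbers also argue against a meaningful contribution from D1 or any other cross-reacting protein. A stable band underneath yours would make the decay flatten towards a floor. If 20 of the initial 100 units were background, for example, a factor with a two-hour half-life would read 100, 60 and 40. Your successive drops are 50 and 25 units, which extrapolate to a floor of zero. To distort the result unnoticed, a contaminant would have to be abundant, run at 45 kDa and itself disappear within hours, which is an implausible combination here.

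Linear exposures and total-protein normalisation let you treat the intensities as relative amounts, and the vehicle samples will show whether the level holds steady without cycloheximide. Fit the natural log of normalised intensity against time for each chase, calculate each half-life as ln(2) divided by the magnitude of the slope, and give the mean and standard deviation of the three.

For these readings, report a half-life of about 2 hours for the tagged factor in cycloheximide-treated HeLa cells.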